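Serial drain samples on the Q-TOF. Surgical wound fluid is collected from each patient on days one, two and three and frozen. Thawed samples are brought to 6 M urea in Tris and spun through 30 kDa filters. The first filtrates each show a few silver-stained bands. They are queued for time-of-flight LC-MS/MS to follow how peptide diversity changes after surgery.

1. Hold the queue. Filtration in urea alone recovers wound peptides poorly, and no spectrometer can identify what stayed behind.
2. Re-extract aliquots of one original fluid in 6 M urea alone, with 0.05% RapiGest, and with 0.1% trifluoroacetic acid. Incubate for 30 minutes at room temperature before filtering, because the loss happens during that spin.
3. Compare gels and identifications. A richer pattern with an additive shows that extraction was limiting.
4. Prepare every time point in the buffer giving the most unique peptides, since protein counts can conceal differences.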